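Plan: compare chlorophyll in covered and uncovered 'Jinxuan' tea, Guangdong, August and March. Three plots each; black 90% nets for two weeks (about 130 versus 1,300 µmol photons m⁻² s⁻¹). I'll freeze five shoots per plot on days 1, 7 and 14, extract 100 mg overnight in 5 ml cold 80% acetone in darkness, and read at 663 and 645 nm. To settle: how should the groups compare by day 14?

At 1,300 µmol photons m⁻² s⁻¹, young tea leaves receive more light than they can use, which restrains chlorophyll accumulation. At 130, light is limiting but still ample for greening, so developing leaves invest more in light-harvesting complexes. These carry most of the chlorophyll b, so b should rise proportionally more than a. Acclimation takes days, and two weeks allows much of the sampled tissue to expand under the nets.

Could the nets act through something besides dimming? Black netting is close to spectrally neutral, since most transmitted light passes through the holes, so the red to far-red ratio should barely move. Shoots will probably be a few degrees cooler at midday and the air somewhat more humid. Those changes are modest beside a tenfold cut in light, and in August relief from heat would, if anything, also favour chlorophyll. They might adjust the size of the response, but are unlikely to create or reverse it, and they are part of the covering treatment I want to compare.

The two wavelengths give me a, b and their total, which I'll express per gram of fresh tissue and compare within each season, using plots as replicates. I expect little separation on day 1 and a visible gap by day 7. By day 14, covered shoots should be darker green, with more total chlorophyll and probably a lower a/b ratio, in both August and March.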